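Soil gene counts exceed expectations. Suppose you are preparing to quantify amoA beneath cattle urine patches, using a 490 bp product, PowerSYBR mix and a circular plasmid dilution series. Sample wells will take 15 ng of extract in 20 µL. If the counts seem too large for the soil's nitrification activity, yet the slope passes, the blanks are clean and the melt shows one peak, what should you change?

Start with the difference in total DNA between wells. In this assay, nearly DNA-free plasmid standards amplify less efficiently than soil extracts, which inflates the soil counts. Repeating the standard curve will not reveal this, because a passing slope can hide an efficiency gap of about 25 percentage points.

The fix is non-target carrier DNA. Confirm that your primers do not match pUC19, then add it to the entire master mix at 0.05 ng/µL final, including the portion for blanks. Never go above 0.1 ng/µL, as that produces artifactual efficiencies over 100%. Carrier largely closes the gap and reduces the overestimate.

Samples can still read about threefold high against a circular standard. Linearizing the plasmid is the first thing to try for this remainder, although it is untested for that purpose.

Judge agreement by fitting individual curves in LinRegPCR, using data without baseline subtraction, and expect standards and extracts to lie close together. Rerun the full plate with 1 ng of pUC19 per reaction and use those counts in place of the earlier ones.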